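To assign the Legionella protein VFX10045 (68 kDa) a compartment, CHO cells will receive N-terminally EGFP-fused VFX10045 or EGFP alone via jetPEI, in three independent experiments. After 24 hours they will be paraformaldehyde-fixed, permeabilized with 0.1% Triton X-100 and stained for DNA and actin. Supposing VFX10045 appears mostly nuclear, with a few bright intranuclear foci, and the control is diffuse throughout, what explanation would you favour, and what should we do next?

The control differs from the fusion in size as well as sequence. EGFP is about 27 kDa and diffuses through nuclear pores, whereas the fusion is about 95 kDa and should enter poorly unaided. That mismatch works against nuclear accumulation, so it strengthens the observation. Cleaved tag would look diffuse like the control.

I also wonder whether fixation and Triton treat the two proteins equally. Losing soluble cytoplasmic fusion could exaggerate a bound nuclear pool, but crosslinking comes first, and the retention of diffuse EGFP argues against losses large enough to create this pattern.

The foci are less secure. A well-behaved EGFP control cannot show whether an overexpressed bacterial protein aggregates, so they could be deposits, nucleoli or other nuclear bodies. None of these would undo the nuclear assignment.

I favour real nuclear targeting, through an import signal or a host partner, possibly reinforced by nuclear retention. Next I would take confocal sections of weakly expressing cells with a small or C-terminal tag, co-staining for fibrillarin and PML to identify the foci. I would then map the targeting region by truncation, using a size-matched cytoplasmic reporter, and check whether the protein also reaches the nucleus when delivered during infection.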